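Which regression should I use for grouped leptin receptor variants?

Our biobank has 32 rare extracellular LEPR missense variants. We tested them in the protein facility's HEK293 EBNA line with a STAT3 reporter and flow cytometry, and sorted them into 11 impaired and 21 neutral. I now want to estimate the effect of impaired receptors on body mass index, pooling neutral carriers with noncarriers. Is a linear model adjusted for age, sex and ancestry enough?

That model is a reasonable start for unrelated people, but your neutral group is not established. A production line can show normal signalling and surface levels for a receptor that fails elsewhere, possibly because it folds difficult proteins well. You would then put impaired carriers in the reference group, lose power, and estimate the effect of only those defects your line detects.

Retest all 21 in a hypothalamic neuronal line and an unrelated non-production line, keeping constructs, reporter and timing the same and repeating the flow cytometry. Include wild type, empty vector, benign variants, a nonbinder and, if available, a mild folding mutant. A host that passes the folding mutant cannot establish neutrality.

Correct for transfection, calculate (variant − empty vector)/(wild type − empty vector), and set cutoffs from each host's controls. Code variants as neutral if both hosts pass them and impaired if both fail them. Keep the remainder as a separate category, then fit your regression.

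There is too little evidence to predict how many will move. Watch glycosylation sites, cysteines and buried positions especially.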